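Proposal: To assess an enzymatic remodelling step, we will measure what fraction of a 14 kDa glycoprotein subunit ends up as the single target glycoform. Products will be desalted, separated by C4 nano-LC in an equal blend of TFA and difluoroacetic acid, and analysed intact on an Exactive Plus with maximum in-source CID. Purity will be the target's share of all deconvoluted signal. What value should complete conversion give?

Review: This calculation assumes that one molecular species gives one mass, with an additive only partly replaced and its removal left to the source. An additive that binds well can still bind when diluted, and a stage at its ceiling may still supply too little energy to dislodge it.

TFA from the blend would put some of the target at masses 114 Da apart, where it would be scored as impurity. Complete conversion would read below 100%, and the authors might keep optimising a finished reaction.

I can't give the shortfall for the blend, but with TFA alone this instrument can retain about 30% adducts despite 100 V in the source. All Ion Fragmentation at its 10 eV minimum lowers that to about 3%, probably owing to better energy transfer. Since the evidence covers one glycoprotein, please include paired runs with and without it, checking satellites and sialic acid loss. I recommend omitting TFA altogether, using 0.05% difluoroacetic acid, and acquiring at 10 eV, which should leave adducts barely detectable at some cost in separation.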